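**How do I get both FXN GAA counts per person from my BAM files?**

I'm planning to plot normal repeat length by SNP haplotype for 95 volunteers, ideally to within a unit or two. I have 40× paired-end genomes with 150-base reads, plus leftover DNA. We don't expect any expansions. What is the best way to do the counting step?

Counting straight from those files can turn long-allele carriers into apparent short homozygotes, distorting your plot. At FXN, standard callers can miss or mis-size longer normal alleles despite their fitting inside a read.

Get the counts by long-range PCR and nanopore sequencing instead. Collect roughly 3,000 repeat-spanning reads each, stick to one basecalling model, run TRGT and inspect the reads. Depth won't cure systematic bias, so check some samples by capillary sizing before claiming exact counts. Keep your BAMs for haplotyping, and sequence amplicons from all 95.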